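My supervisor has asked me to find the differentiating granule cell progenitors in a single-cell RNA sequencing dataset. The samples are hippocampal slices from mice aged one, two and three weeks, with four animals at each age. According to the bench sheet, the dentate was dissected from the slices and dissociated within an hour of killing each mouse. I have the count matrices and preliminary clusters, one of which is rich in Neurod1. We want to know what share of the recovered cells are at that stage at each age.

Data like these arise when individual cells are captured and their transcripts barcoded, so each profile is a snapshot of one cell around the time of collection. What I need to know is where those cells had been developing until then.

Had the slices spent days on inserts before being pooled for bulk RNA, I would avoid Neurod1. Under those conditions its level may barely move over two weeks, even as some 90% of granule cell production disappears. For untreated cultures I would use Dcx and Hes5, expecting roughly half the initial signal on day 3 and a fifth to a third later on.

But the bench sheet says that dissociation came within an hour. My time axis is the age of the animal, and I am identifying cells that differentiated in vivo. Neurod1 keeps its ordinary meaning, so I can annotate as usual.

First, I will remove empty droplets, likely doublets and damaged cells, inspecting gene counts and mitochondrial fractions for each sample.

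Second, I will normalize and recluster, making sure that no cluster merely reflects a processing batch.

Third, I will place the Neurod1-rich cluster in the lineage using neighboring markers, as I would for any cell type. It should overlap with Eomes at its early end and with Dcx and Prox1 as differentiation proceeds, and it should be distinct from the Hes5-rich stem cells and astrocytes.

Fourth, I will calculate each mouse's percentage as 100 × cells assigned to that stage ÷ all cells passing quality control.

Finally, I will compare ages with mice as the replicates. I will describe the values as shares of recovered cells, because dissociation does not recover every type equally. The Neurod1-rich cluster is the right place to begin.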